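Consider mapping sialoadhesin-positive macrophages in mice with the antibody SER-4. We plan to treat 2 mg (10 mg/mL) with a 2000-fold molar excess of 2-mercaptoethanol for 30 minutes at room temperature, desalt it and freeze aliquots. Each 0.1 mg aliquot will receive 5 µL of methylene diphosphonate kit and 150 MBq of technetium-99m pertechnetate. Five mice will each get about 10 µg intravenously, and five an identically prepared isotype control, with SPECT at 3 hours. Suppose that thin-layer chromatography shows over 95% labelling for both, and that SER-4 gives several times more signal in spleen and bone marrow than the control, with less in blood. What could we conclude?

Mercaptoethanol opens some of the antibody's exposed interchain disulphides, creating thiols that bind technetium once the kit's tin has reduced the pertechnetate. Diphosphonate holds the metal weakly until it transfers. The disulphides buried within the binding domains largely survive these mild conditions, and noncovalent contacts keep the chains together.

Could this treatment nevertheless have destroyed binding? Chromatography alone wouldn't tell us, but the mice do. Inactive SER-4 should behave like the identically treated control, and any general uptake of damaged antibody should appear in both groups. Instead, SER-4 accumulates several times more in tissues rich in sialoadhesin while leaving less in blood, so extra blood content cannot explain the signal either. Losing some binding activity would only have weakened this contrast.

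We could conclude that labelled SER-4 retains useful binding and specifically targets sialoadhesin-positive macrophages in spleen and bone marrow, with the lower blood signal reflecting capture by those cells. The preparation is suitable for mapping these blood-accessible populations at 3 hours.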